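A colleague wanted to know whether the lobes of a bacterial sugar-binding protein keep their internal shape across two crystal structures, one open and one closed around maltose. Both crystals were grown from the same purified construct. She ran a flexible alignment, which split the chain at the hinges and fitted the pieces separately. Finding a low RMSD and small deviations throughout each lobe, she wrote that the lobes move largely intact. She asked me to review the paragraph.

Her analysis is appropriate. RMSD after bending causes trouble when it is used to tell homologs from unrelated proteins, because unrelated structures also fit well piece by piece. That task calls for scoring the matched residues under one rigid superposition. Here both structures come from one construct, so ancestry is settled and there are no decoys to reject. Her question concerns local shape, which separate fits measure directly, whereas a whole-chain fit would mostly reflect hinge closure. I recommended keeping the result, described as the RMSD after fitting the pieces separately.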